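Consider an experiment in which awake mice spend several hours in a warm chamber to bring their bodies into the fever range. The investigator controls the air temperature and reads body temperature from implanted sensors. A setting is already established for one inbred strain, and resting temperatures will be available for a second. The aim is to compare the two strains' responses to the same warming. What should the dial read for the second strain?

Body temperature levels off when heat production equals heat loss. In a simplified balance, M = E + k(Tbody − Tair), where M is heat produced, E is evaporative loss and k is how readily heat otherwise escapes. Rearranging gives Tair = Ttarget − (M − E)/k.

A shared setting therefore gives a shared body temperature only if that last term matches. Resting temperature, which is regulated under different conditions, does not reveal it. C58/J males rest cooler than C57BL/6J males, yet at ten weeks they reach 39.5 °C subcutaneously in 33.5 °C air, against 38.5 °C for C57BL/6J, and can exceed 40 °C in the warmer air. Movement might raise their M, but so might metabolism unrelated to movement, or they might lose heat less readily.

Since the term is unknown for a new strain, approach from below. With a veterinarian-agreed removal temperature, monitor two or three mice beside the established strain, about five degrees under its setting. Raise the air only if they plateau short of target. If they run hotter, try their own lower setting, reporting both air temperatures. Adopt the value that keeps each mouse in range for a whole session.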